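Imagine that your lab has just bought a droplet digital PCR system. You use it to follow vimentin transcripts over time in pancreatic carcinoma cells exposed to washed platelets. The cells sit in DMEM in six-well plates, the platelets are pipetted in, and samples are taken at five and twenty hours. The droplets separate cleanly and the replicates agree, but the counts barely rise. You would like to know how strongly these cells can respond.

The platelets went directly into DMEM, which carries about 1.8 millimolar calcium. That is probably enough to let them activate on the way down, before they touch a tumor cell. Your instrument will count a blunted response very precisely.

So before you strip out serum or add more platelets, try chelating most of the calcium with EGTA. Leave thrombin alone too, since it bypasses activation by the tumor cells. Aim for about one EGTA per calcium, which means starting near 2 millimolar. The window is narrow, and past 3 millimolar you may see almost no induction.

At the bench, you store the platelets at room temperature, at 2–4 × 10⁸ per milliliter, in PBS plus 0.2% disodium citrate and 1% BSA. You refeed confluent wells with about 1.1 milliliters of medium. You lay out EGTA at 0, 1, 1.5, 2, 2.5 and 3.5 millimolar, and cross each level with buffer, platelets and TGF-β at 20 nanograms per milliliter.

How much stock do you need? Multiply the desired concentration by the final volume and divide by the stock concentration. Two millimolar in 1.2 milliliters comes to 24 microliters of 100 millimolar stock. Put it in at the last moment, then bring the platelets to 2 × 10⁷ per milliliter. Wash them off and take RNA at 18 to 20 hours. Five hours is too soon for vimentin.

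Now find where platelet induction peaks, accepting only doses that spare attachment, resting expression and the TGF-β response. Check the resting counts themselves, because a high baseline limits fold change.

I should warn you that this rests on sparse evidence, and the explanation has not been directly tested. Let your own zero-EGTA wells decide whether you gained anything, and titrate afresh for every new medium.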